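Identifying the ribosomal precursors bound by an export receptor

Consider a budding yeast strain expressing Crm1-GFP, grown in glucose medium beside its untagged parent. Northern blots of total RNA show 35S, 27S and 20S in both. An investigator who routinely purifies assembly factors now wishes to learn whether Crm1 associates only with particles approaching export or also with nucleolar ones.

Buffer choice can decide the answer. The customary Tris/acetate/magnesium/Triton mixture preserves assembly factor associations yet can leave Crm1 without any pre-rRNA. Replace it entirely with 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. GTP-locked Ran is not required.

Chill cultures for five minutes with 0.1 mg/ml cycloheximide. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. To 250 µl of cleared extract (15 A260 units), add 500 µl of phosphate buffer, RNase inhibitor and NP-40 to 0.2%. Incubate with 25 µl of anti-GFP beads for two hours at 4°C. Wash four times in phosphate buffer containing 0.2% NP-40, reserve one fifth for bait detection, and extract the remaining RNA.

Enrichment of 35S, 27S, 20S and 25S is expected, although recovery in EDTA does not establish that particles are intact. Because the evidence is sparse, verify the buffer effect on a split extract.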